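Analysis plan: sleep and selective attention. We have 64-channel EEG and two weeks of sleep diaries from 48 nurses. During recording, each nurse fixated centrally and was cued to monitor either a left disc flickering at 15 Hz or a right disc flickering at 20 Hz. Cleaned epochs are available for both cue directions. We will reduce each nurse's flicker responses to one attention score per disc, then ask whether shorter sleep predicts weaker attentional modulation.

Flicker responses usually peak contralateral to the stimulus, yet attention can change them ipsilaterally. Scores from the strongest electrodes, even selected with cues pooled, could therefore miss the modulation and obscure its relationship with sleep.

For each disc, we will locate the effect with a cluster-based permutation test on attended-minus-unattended maps across all electrodes, using 2,000 random sign flips of participants' whole maps and correcting for two tags. Each nurse's electrodes will come from significant clusters computed without that nurse. Mean amplitudes there will give the score, (attended − unattended)/(attended + unattended), which we will regress on sleep duration.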